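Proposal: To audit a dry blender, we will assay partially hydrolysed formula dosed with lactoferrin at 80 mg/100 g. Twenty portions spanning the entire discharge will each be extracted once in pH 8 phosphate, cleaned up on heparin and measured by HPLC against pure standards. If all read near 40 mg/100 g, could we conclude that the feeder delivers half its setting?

Review: Unrepresentative sampling is the obvious objection, but twenty agreeing portions across the discharge would answer it. My concern is that you equate what reaches the detector with what was in the powder. Standards that bypass preparation cannot reveal material lost during it. Here lactoferrin left in the residue or missed by the heparin would be blamed on the feeder, which might then be set to overdose.

Plain phosphate often works, but for this type of formula labs' recoveries range from about half to over 90%, and the cause is untested. Check spike recovery in your powder first, using two warm extractions. If it is below 90%, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, and consider two or three extractions, as you are under 100 mg/100 g. That recipe has one lab's support, so confirm recovery again before anyone adjusts the feeder.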